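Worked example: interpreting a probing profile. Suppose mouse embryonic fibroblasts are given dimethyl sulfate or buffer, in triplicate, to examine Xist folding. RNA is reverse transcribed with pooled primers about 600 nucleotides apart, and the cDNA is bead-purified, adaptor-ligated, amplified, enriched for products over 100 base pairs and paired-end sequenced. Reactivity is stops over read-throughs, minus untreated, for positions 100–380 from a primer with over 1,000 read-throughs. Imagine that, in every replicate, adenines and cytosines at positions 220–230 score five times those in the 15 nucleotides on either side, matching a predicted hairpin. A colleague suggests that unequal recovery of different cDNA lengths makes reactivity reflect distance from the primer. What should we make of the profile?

The colleague is right that bead purification, PCR and size selection recover some lengths better than others. Since a cDNA's length is set by where it stopped, this can distort stops relative to read-throughs, and subtracting the untreated sample will not remove a bias that scales the signal. The question is whether that distortion could have the shape and size we see.

Recovery changes smoothly with length, and most steeply near the size cutoff. Our peak comes from cDNAs of about 220–230 nucleotides, and its flanks from cDNAs of about 205–219 and 231–245. All are well clear of the cutoff, differ from the peak's centre by less than a tenth in length, and have nearly the same pool of read-throughs as their denominator. To create this feature, recovery would have to rise fivefold within a few nucleotides, stay high for eleven and then fall again. None of these steps selects lengths that sharply. A gradual bias might matter when comparing position 110 with position 370, but it barely touches a comparison between neighbours.

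The signal also falls on adenines and cytosines, as DMS chemistry predicts, remains after subtraction of spontaneous stops, and recurs in every replicate. We should read positions 220–230 as a truly accessible stretch between more protected flanks, which supports the predicted hairpin, with an exposed loop and a paired stem.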